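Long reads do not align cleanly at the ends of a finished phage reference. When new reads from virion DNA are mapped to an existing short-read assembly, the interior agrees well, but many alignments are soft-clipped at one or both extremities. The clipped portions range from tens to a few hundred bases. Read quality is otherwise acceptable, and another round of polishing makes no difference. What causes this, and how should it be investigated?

The likeliest cause is that the reference ends are not the physical ends of the virion DNA. Short-read assemblers commonly collapse direct terminal repeats into one copy, open the genome at an arbitrary position or stop short. Polishing generally cannot repair these structural errors.

Extract the clipped sequences, align them to the reference and your adapter sequences, and view the ends in IGV with soft clips and supplementary alignments shown. The patterns separate the causes:

- Clips that match the opposite end and stop at a fixed position suggest a collapsed repeat or a misplaced origin. Reopen the genome at the true terminus and, if there is a repeat, include it at both ends. Roughly doubled depth over the single copy supports a repeat.
- Clips that agree with each other but match neither reference nor adapters indicate missing terminal sequence. Build their consensus and extend the reference.
- Clips that match adapters or barcodes need trimming with Dorado or the equivalent for your platform. These also occur at internal read ends and are usually under about 150 bases, so they may explain only your shorter clips.
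- Clips that continue into the opposite end with variable endpoints suggest circular permutation from headful packaging, especially if full-length reads start at many positions. Report one unit genome, starting at the pac site or near the small terminase gene.

I would trim adapters, select near-genome-length reads and examine self dot plots of a few dozen, since individual molecules show terminal redundancy directly. Then correct the reference, or reassemble with Flye at about 50x to 100x, checking its ends manually because it can also collapse repeats. Polish with the short reads and remap with minimap2. Systematic clipping should disappear for fixed ends, whereas it will persist for a permuted genome.

Confirm fixed termini by run-off Sanger sequencing or adapter-junction PCR. If you suspect cohesive ends, also sequence across ligated ends, because library end repair removes 3' overhangs and fills in 5' ones.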